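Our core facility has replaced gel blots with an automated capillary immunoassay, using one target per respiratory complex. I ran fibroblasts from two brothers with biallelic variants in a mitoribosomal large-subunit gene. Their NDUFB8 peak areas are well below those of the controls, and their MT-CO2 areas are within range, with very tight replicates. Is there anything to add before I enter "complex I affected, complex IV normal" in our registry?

MT-CO2 abundance can be normal in mitoribosome-defective fibroblasts that lack adequate complex IV, and measuring it more precisely cannot fix that. The brothers may have a combined deficiency.

Run COX4 in separate capillaries, normalized to total protein, and order respiratory chain enzyme assays. You need both, because evidence for COX4's sensitivity is slim. Reproducibly low COX4 shows reduced abundance, while activity below the reference range shows deficiency. Reserve "normal" for normal activity with several preserved subunits. For now, enter "undetermined", and don't downgrade the variants over those peaks.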